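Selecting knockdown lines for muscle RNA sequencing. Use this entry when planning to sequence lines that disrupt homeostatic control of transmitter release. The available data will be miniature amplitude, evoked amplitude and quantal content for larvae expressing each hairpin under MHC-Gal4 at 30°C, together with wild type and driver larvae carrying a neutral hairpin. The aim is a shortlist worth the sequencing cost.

1. Score lines against the driver control. At 30°C its minis are smaller than wild type's and its quantal content about 50% higher.
2. Flag lines whose minis and evoked responses both fall below the driver's. Keep those with wild-type quantal content, since failed compensation can produce that value.
3. Retest at 25°C, verifying knockdown. Compensation for a dominant-negative receptor fails at 30°C, and whether RNAi behaves likewise is unsettled.
4. Sequence lines whose defect persists, because persistence argues against heat. Call it failed compensation only if the same receptor impairment alone is compensated.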